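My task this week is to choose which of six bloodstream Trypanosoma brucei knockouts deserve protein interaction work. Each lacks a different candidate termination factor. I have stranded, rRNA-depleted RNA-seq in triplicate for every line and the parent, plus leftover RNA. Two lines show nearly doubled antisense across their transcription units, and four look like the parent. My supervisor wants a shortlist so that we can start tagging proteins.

If I shortlist now, I may discard the very factors we want. The two positives resemble loss of histone H4v, which depletion detects well. A line resembling base J loss would look normal here, because its peaks near termination sites emerge in poly(A) libraries. Depletion brings along 10–100 times as much background antisense, probably swamping those peaks, and resequencing would leave that proportion unchanged.

I need stranded oligo(dT) libraries from the leftover RNA, including the parent and, if we have it, a J-null control. The two positives go in too, since similar depleted profiles can conceal different poly(A) profiles.

For each preparation, I will tally antisense in 5 kb windows sliding by 1 kb, normalize to all mapped reads, and divide by the matching parent. After checking that sense coverage is stable, I will give each line separate scores for boundary peaks and whole-unit elevation.

A reproducible increase in either fraction keeps a candidate on my list. Showing that it reflects readthrough, as opposed to RNA processing or stability, will take nascent RNA measurements.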